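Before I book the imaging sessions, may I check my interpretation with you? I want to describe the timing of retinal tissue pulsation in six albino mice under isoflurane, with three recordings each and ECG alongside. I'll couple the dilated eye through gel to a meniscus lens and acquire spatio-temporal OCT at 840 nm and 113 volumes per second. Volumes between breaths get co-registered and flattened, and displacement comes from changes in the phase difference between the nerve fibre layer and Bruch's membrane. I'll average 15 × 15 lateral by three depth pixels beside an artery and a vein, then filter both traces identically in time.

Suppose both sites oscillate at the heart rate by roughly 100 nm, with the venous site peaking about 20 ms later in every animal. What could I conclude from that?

I'll start with what the mouse's eye experiences: a pulse roughly every 120 to 150 ms, a jolt with each breath, and slow drift. Could that motion, or phase noise, fake the result? Taking the phase difference between two layers cancels shared axial movement and common instrument drift. A 100 nm displacement is roughly 2 radians in tissue, while noise after averaging bright layers should be a small fraction of a radian. Leftover eye motion could follow the heartbeat, but it would reach both sites together. I can't see it readily producing the same venous lag in six animals.

Meanwhile, the mouse is breathing a vasodilator, tending to cool, and having a lens held against its eye. Those can shift heart rate, vascular tone and ocular pressure, and so the size of the lag. However, both sites are recorded during the same beats, so drift between recordings can't create it. With ordinary warming and light gel contact, I'd expect this to limit only how far the number generalises.

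I also wonder whether 20 ms is resolvable. Volumes arrive every 8.8 ms, so it spans more than two samples, with about 15 per beat. Identical filtering adds no relative delay.

I would conclude that the retina deforms with the heartbeat, and that tissue beside the vein peaks about 20 ms, roughly a seventh of a cycle, after tissue beside the artery in anaesthetised albino mice. That describes local tissue motion relative to Bruch's membrane, without establishing blood transit time or pulse wave velocity. I'd book the sessions.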